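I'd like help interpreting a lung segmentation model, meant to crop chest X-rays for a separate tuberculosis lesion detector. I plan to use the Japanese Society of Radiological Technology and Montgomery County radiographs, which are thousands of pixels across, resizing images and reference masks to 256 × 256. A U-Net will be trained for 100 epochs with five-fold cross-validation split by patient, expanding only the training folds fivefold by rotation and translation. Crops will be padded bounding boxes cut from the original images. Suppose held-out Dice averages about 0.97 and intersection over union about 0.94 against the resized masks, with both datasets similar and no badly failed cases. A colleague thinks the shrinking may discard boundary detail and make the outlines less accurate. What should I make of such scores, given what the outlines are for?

Your colleague is right that shrinking loses detail, and scoring against resized masks cannot reveal that loss, so the question is its size. Across a chest field of roughly 35 to 43 cm, each pixel at 256 × 256 covers about 1.5 mm. Resampling therefore shifts an outline by roughly a millimetre or two, and may blunt the costophrenic tips by a little more. To harm your detector, that error would have to exceed the padding. A margin of 1 to 2 cm comfortably absorbs it, and the lesions keep their full detail because you crop from the originals.

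Dice could also hide a clipped apex, which matters in tuberculosis but contributes little area. With overlap this high and no badly failed cases, however, omissions deeper than the padding should be uncommon.

I would take the scores as good evidence that the model locates lungs well enough for cropping on radiographs like these. The patient-level split and training-only augmentation support that reading. Report the scores as measured at 256 × 256, scale the boxes back using each image's own width and height, and confirm that the padded boxes contain the original masks. You do not need a higher-resolution model for this job.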